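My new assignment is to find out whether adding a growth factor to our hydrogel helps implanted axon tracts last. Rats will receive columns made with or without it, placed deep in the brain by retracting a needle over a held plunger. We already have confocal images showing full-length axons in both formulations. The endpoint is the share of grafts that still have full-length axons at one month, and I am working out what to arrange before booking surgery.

I can only call a short tract degenerated if it arrived long. With an uncovered needle, brain may enter during insertion and concertina the contents, however carefully I release them. I could then mistake surgical damage for poor survival.

Both groups therefore get a tear-away sleeve. I will seal snug polymer tubing with heat, cut the seal back to 0.5 mm, add three axial slits, and practise in gel. The sterile sleeve goes over the loaded needle. Once the needle is fixed at target, I will tug the sleeve open and remove both while the plunger stays put.

Since the fix has little quantitative backing, a few rats per formulation will be euthanised immediately. Thin sections can rip out the core, so I will take 2 mm slabs containing the trajectory, label for about a week per antibody step, clear, and image. I want distinct cell body and axon zones matching the starting images, because an intact shell proves little.

Even after good delivery, I should provisionally budget for about half lacking full-length axons at a month.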